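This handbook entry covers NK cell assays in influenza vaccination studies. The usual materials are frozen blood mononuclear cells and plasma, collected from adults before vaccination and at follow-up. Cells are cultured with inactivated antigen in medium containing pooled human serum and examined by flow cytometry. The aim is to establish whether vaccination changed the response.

Pooled adult serum already supports influenza-induced CD107a and CD25, so vaccination barely shifts either in constant serum.

1. Run intact and protein G-depleted portions of one lot to isolate IgG's contribution.
2. Compare control-subtracted IFN-γ between visits for cellular effects, because CD25 requires IgG and type I interferon but not detectably IL-2.
3. Stratify by cytomegalovirus status, because seropositive donors boost weakly.
4. Measure antibody effects by CD107a, using both visits' plasma on identical cells. Separate vaccine types, because intramuscular vaccination can increase it.
5. Verify the depletion and plasma effects locally, because laboratories obtain conflicting results.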